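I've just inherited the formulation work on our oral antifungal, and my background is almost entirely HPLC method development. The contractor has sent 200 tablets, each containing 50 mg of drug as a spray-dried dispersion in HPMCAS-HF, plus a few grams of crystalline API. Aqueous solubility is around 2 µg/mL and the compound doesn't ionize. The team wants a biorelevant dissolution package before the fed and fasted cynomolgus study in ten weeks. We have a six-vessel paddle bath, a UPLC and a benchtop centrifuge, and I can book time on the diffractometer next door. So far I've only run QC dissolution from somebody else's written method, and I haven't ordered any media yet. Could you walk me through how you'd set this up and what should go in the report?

I'd compare tablets with crystalline API in fasted and fed media, running the fed medium at several pH values. Fed cynomolgus intestine is about pH 5 to 6, and gastric emptying can take five hours. HF only dissolves readily from about pH 6.8, and near 5 it barely dissolves, so drug can crystallize inside the wet tablet. Testing only at the standard pH of 5.8 can hide this. Unlike QC dissolution, these tests deliberately exceed solubility, so incomplete release is normal.

Order FaSSIF and FeSSIF-V2 powders now. In weeks one to three, measure 24-hour crystalline solubility in each medium and pH at 37 °C, check UPLC recovery, assay the tablets, and run XRPD against the API and, ideally, a contractor placebo.

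In weeks four to seven, use one tablet per vessel at 37 °C and 75 rpm, checking that this loads at least twice crystalline solubility. Run separate five-hour tests in 500 mL of FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, otherwise identical. Then do two-stage tests. For fasted, start with 250 mL of 0.01 M HCl for 30 minutes, then add 250 mL of concentrate to give FaSSIF at pH 6.5. For fed, start with dilute pH 5 buffer for an hour, then convert to FeSSIF-V2 at pH 5.8. Rehearse both additions without tablets to confirm pH. Run six tablets per condition and triplicate 50 mg API controls, leaving plenty for repeats and dosing.

Sample at the end of any gastric stage, then at 10, 20, 30, 60, 90 and 120 minutes and hourly to five hours. Centrifuge immediately at about 15,000 g for three minutes, and dilute the supernatant straight into organic solvent so it can't precipitate in the vial. If concentrations fall or stay low, check the solids by XRPD to distinguish crystallization from slow release.

Report methods, solubilities, diffractograms, concentration profiles with variability, peak concentration, area under the curve, measured pH and fed/fasted ratios. Also plot concentration divided by crystalline solubility at each pH. Explain that supernatants include micellar and colloidal drug, so higher fed values needn't mean higher absorption. Aim to finish by week eight.

If tablets stay near or below crystalline solubility at pH 5.0 to 5.5 while the control is unaffected by pH, tell the team immediately that food may lower and greatly delay exposure, and ask the contractor about an MF or LF version. Crystals in the residue strengthen that warning, because higher pH downstream won't undo them. This flags a risk without sizing it, so ask for a crystalline arm and blood sampling to 48 hours, with points between 8 and 24. Also confirm now that the monkeys can swallow this tablet size.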